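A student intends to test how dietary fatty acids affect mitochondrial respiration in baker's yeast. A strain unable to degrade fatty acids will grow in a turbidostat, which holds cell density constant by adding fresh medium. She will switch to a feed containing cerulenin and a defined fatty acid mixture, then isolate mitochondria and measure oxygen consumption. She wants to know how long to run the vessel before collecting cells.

**1. What does washout predict, and why is that insufficient?**

If no more native chains are made, the fraction remaining after V vessel volumes is exp(−V). Six volumes leave about 0.25%, as two 1:20 passages would. This calculation assumes complete inhibition and says nothing about whether cells have adjusted to their feed. In cerulenin-treated Bacillus subtilis that cannot degrade fatty acids, supplied chains do replace native ones in heavy-water minimal medium, yet clearance and adaptation reportedly occupy five to eight such passages. That number cannot be assumed for yeast, but it is good reason to check. Otherwise, she might credit the new lipids with a respiration change caused by unsettled growth.

**2. How should she find the right duration?**

First, she should titrate freshly prepared cerulenin from her own batch, finding a dose that stops growth while allowing rescue by the mixture. Second, she should decide what level of leftover native chains her comparison can accept. Third, she should analyze the starting cells by GC/MS and sample again about every three vessel volumes, roughly one twentyfold dilution. Yeast can elongate and desaturate supplied chains, so an unsupplied species is not automatically a leftover. Isotope-labeled feed can help tell them apart. Fourth, she should log the pump rate, which tracks growth rate at constant density. Throughout, she should keep a side culture containing cerulenin but no fatty acids.

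**3. How do those observations determine what she does?**

If the side culture grows, she retitrates with fresh inhibitor and starts over. If it stays arrested, the drug is working, but synthesis too weak to sustain growth could go unnoticed, so she still needs the lipid measurements. If native chains exceed her limit or the pump rate keeps changing, she continues running and sampling. For persistent chains, she also analyzes a blank of medium and fatty acid carrier. Once composition is acceptable and the pump rate holds steady, she isolates the mitochondria.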